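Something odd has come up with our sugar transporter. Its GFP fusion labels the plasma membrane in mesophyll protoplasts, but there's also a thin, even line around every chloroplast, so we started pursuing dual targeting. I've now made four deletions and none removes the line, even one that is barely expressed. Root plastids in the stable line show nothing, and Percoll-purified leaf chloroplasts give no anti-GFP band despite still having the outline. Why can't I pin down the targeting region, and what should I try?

You probably can't find a targeting region because the line isn't GFP. It ignores both deletions and expression level, is absent from root plastids, and survives in chloroplasts with no detectable fusion. That points to an optical signal from the chloroplast itself, so I'd pause the cloning.

The likeliest source is chloroplast autofluorescence, which at standard GFP settings can form a green rim that mimics the envelope, even though chlorophyll emits mainly red. Reflected laser light is next, particularly if detection starts close to 488 nm. Sharpening or subtracting the chlorophyll channel can also turn a filled shape into a rim, so inspect the raw images.

The quickest test is to image untransformed protoplasts and wild-type chloroplasts at exactly the same settings. If they have the line, you have your answer. To confirm, compare its fluorescence lifetime with your labelled plasma membrane: GFP is typically 2 to 3 ns and chloroplast autofluorescence usually shorter. Without lifetime hardware, run an emission scan and unmix against GFP and wild-type chloroplasts. GFP peaks near 510 nm and reflection at the laser wavelength.

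For cleaner images, try 482 nm excitation with detection at 525 to 542 nm, though the best settings vary by instrument. Set the gain against wild type and check that the plasma membrane stays bright. Time gating, if available, removes much of both backgrounds.

Only if the rim has GFP's lifetime or spectrum would I revisit targeting. In that case, blot enriched envelopes alongside a fusion-positive sample and probe for envelope and plasma membrane markers, since contamination can supply the band. Heat at 37°C because boiled transporters often aggregate. As things stand, your evidence supports the plasma membrane alone.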